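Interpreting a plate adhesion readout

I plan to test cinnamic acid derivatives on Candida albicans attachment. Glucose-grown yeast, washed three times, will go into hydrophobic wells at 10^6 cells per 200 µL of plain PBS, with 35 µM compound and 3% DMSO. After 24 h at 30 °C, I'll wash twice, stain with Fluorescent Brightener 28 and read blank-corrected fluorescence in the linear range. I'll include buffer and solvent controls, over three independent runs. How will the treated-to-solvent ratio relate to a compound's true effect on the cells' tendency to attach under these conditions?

Fluorescent Brightener 28 binds chitin and related wall polysaccharides, so within the linear range, blank-corrected fluorescence tracks the amount of yeast left after washing. That depends on how many cells were available and what fraction attached firmly. Washed cells in plain PBS have essentially no external carbon or nitrogen, so the available population should stay near the inoculum.

Could the compounds themselves feed the yeast and raise that number? At 35 µM, a 200 µL well contains 7 nmol, or roughly 1–1.5 µg. Even if all of it were metabolized, it would yield roughly 0.5 µg of biomass, against roughly 15–30 µg of dry mass in 10^6 cells. That is a few percent at most, within ordinary well-to-well scatter, and too little to hide meaningful inhibition or mimic promotion. Any residual division on internal reserves would also occur in the solvent wells.

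The treated-to-solvent ratio should therefore be a fair, direct estimate of the compound's effect on attachment under these conditions. A ratio of 0.6 means about 40% fewer cells retained, 1 means no net effect, and 1.5 means about 50% more. Both groups contain 3% DMSO, and the buffer control shows separately what the solvent does. Calculate the ratio within each run, then report the mean and spread across the three runs.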